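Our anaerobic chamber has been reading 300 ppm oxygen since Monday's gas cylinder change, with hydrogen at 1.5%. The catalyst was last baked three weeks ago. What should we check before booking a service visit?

Check the new cylinder and its connections first. At 1.5%, hydrogen is too low for reliable oxygen removal, and the timing suggests a wrong mix, interrupted supply or air let in during the swap.

1. Confirm that the label shows your usual mix, typically 5% hydrogen, and that it's on the correct line with valves open and normal delivery pressure.
2. Test the regulator and fittings with soapy water, remake any that bubble, and purge the line.
3. Refresh the chamber atmosphere until hydrogen is about 2.5 to 3.5%, staying within the manufacturer's limit. Don't use a richer mix, because of the flammability risk.
4. Fit a freshly baked catalyst and check that the fan runs. Three weeks is overdue for most chambers, so bake weekly at the manual's settings.

Oxygen should drop below about 20 ppm within a few hours. If it falls and then rebounds overnight while hydrogen declines, look for leaks at the gloves, cuffs and airlock seals. If hydrogen won't rise, try another cylinder. If the readings barely respond, check the monitor against a fresh resazurin indicator or a borrowed unit.

Book service if oxygen stays high with good gas, fresh catalyst and no detectable leak. Meanwhile, keep sensitive cultures in jars with gas-generating sachets.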